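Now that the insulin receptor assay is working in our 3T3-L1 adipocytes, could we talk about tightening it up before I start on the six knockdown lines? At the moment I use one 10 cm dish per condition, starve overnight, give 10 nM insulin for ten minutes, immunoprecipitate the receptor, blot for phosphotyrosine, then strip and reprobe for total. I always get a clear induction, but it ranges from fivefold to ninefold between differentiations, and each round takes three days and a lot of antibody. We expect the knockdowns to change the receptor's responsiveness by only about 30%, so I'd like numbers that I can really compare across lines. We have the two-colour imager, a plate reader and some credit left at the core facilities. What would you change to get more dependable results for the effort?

I'd replace the IP with sandwich ELISAs for phosphorylated and total insulin receptor, using cells in 12-well plates. That gives you replicates and a dose response with a one-day readout. Choose kits that recognise mouse receptor without detecting IGF1R, and first run a dilution series of a lysate you've already measured by IP to find the linear range.

Differentiation is probably your biggest source of variation, so differentiate all six lines alongside the non-targeting control every round, at matched passage, and compare within each batch. Check lipid accumulation and adiponectin or PPARγ, since a knockdown that impairs differentiation can mimic a signalling defect. Also drop fold induction as your main measure, because a faint, noisy basal signal could alone explain fivefold versus ninefold. Use phospho over total relative to that batch's control, and report basal and total separately.

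Insulin reaches only surface receptor, so a knockdown that shifts that pool could mimic or hide altered activation despite normal totals. Check each line early by surface biotinylation of parallel starved, unstimulated wells, since insulin drives internalisation. If the surface fraction differs, measure it each round and report it alongside phospho over total, both as is and divided by that fraction as a rough index of activation per surface receptor.

Run one full curve from 0.1 to 100 nM insulin, then use zero, a roughly half-maximal dose and 100 nM in triplicate to separate sensitivity from maximum response. Keep your ten minutes, with staggered additions, and try a three to four hour starve in 0.2% BSA, which is gentler than overnight. Lyse on ice with phosphatase inhibitors and avoid the fat layer after spinning. Freeze aliquots of one large stimulated lysate to run on every plate.

Plan on four to six independent differentiations for a 30% effect, refining that from your pilot's variability. Treat each differentiation as one replicate and analyse log values with batch as a blocking factor.

If kits cost too much, blot lysates directly on the two-colour imager with rabbit anti-pY1150/1151 and mouse anti-receptor β. That eliminates stripping, but the phospho antibody also sees IGF1R, so confirm key results by IP. Your core credit would be well spent on capillary westerns if they're offered and sample is limiting, or otherwise on qPCR to confirm that knockdown survives differentiation.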